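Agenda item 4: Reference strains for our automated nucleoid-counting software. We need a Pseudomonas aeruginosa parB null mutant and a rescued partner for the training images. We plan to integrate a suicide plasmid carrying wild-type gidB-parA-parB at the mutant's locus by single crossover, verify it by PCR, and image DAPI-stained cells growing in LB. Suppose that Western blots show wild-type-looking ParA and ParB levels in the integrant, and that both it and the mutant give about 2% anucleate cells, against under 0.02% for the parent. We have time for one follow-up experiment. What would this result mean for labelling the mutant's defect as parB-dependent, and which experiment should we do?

The excess of anucleate cells is at least a hundredfold, so counting noise is an unlikely explanation given a few thousand cells per strain. Poor DAPI staining or growth in LB should also affect the parent. The defect can be taken as real, leaving the failed rescue to be explained.

The mutant differs from the parent by its parB lesion and anything acquired during construction. The integrant inherits all of that, so a secondary mutation could account for both results. However, the integrant also gains a vector backbone and duplicated gidB and parA sequences, and retains the mutant allele, all close to the replication origin. It is therefore not simply the mutant with ParB restored. That arrangement could disturb operon expression or the organization of the region on which partitioning acts. Two strains could then reach 2% for different reasons, each having an ineffective Par system.

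Neither check excludes this. PCR establishes the junctions, while Western blots establish average abundance. They argue against gross underexpression, but do not show functional protein, correct balance in individual cells or normal partition complexes. Since ParB loss is mechanistically expected to produce anucleate cells, this failed rescue is weak evidence against its role.

Integrating the plasmid into the parent would test whether the construct is harmful, but would neither establish the mutant's cause nor supply a rescued strain. Expression elsewhere introduces new dosage questions, and genome sequencing only lists candidates. Exact repair removes the lesion without leaving a vector or duplication, while preserving unlinked mutations. A return to parental frequency would assign the defect to the parB lesion, whereas persistence would implicate the background.

Treat the result as inconclusive, and do not label the integrant as rescued. Use the one experiment to restore native parB in the mutant by markerless double-crossover exchange, then count anucleate cells alongside parent and mutant. The defect is probably parB-dependent, with an integration artefact a plausible but unproven risk. Apply that label, and train on the repaired strain, once it matches the parent.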